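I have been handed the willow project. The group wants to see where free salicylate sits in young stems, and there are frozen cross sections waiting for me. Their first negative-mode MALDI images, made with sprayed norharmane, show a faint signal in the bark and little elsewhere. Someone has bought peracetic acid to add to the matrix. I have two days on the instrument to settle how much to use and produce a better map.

My instinct is to try 1, 4, 16 and 64 mM, expecting trouble only near the matrix concentration of roughly 60 mM. But on animal tissue, the benefit occupies a narrow window near 5 mM. About 1 mM does little, and 10 mM is already worse than nothing. My series would have one chance of landing inside it. Signal tracks crystal quality, and excess additive makes crystals large and uneven, so I also need the microscope.

1. I will prepare 10 mg/mL norharmane in 70% acetonitrile with 0.1% trifluoroacetic acid, containing 0, 2, 3.5, 5 or 7 mM peracetic acid. This close spacing matters most.
2. I will dry equal droplets of 1 mM salicylate on spare sections, in triplicate on both bark and wood. Glass would mislead me because crystals form differently there.
3. I will spray 20 passes at 70 °C, 0.1 mL/min and 1000 mm/min, with 2 mm track spacing.
4. I will divide each mean droplet intensity at m/z 137.02 by the plain matrix value, and compare background at m/z 154.97 and 248.96. Normalizing to a deuterated standard now would cancel the gain I am seeking.
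5. I will examine the coated tissue under polarized light and pick a concentration with fine, even crystals and a gain beyond replicate scatter. A tie goes to the lower one, since overshooting costs so much.
6. On unspotted stems, I will check for spreading and confirm the 137.02 to 93.03 fragmentation. Extra 93.03 in ordinary spectra would suggest degradation. Willow makes its own salicylate, so I cannot expect untreated tissue to be blank.

The evidence for this window is thin, and its exact peak is unknown. Stems may behave differently, so my own screen has to decide.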